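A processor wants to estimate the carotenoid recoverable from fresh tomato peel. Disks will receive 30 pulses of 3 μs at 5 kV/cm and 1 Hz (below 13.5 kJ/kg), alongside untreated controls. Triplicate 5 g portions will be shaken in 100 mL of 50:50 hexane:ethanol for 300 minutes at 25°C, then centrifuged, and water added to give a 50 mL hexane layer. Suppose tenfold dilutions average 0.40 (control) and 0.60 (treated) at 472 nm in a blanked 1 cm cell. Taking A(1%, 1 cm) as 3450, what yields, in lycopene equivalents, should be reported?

Before converting the absorbances, I'd ask whether the pulses could alter the pigment enough to make one coefficient unsuitable for both extracts. Cis isomers absorb less at 472 nm, and oxidation removes colour. However, the total exposure is only 90 μs, and 13.5 kJ/kg would warm wet peel by roughly 3°C at most. That can permeabilize membranes, but should do little to carotenoids held within chromoplasts. Degradation or conversion from trans to cis would also lower the treated reading, so neither would explain a 50% rise. Any changes during five hours of shaking should be small and similar in both groups if the flasks are shaded.

I'd also check whether the measurement could be hitting a ceiling. Readings of 0.40 and 0.60 are comfortably within the linear range, and the undiluted extracts contain only about 12 and 17 mg/L, which hexane can dissolve. Adding water drives essentially all the lycopene into the hexane layer, so 50 mL is the correct volume to use.

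An A(1%, 1 cm) of 3450 means that 10 mg/mL would give an absorbance of 3450. The control's undiluted absorbance is 4.0, corresponding to 4.0 × 10/3450 = 0.0116 mg/mL, or 0.58 mg in 50 mL from 5 g of peel. The treated extract's undiluted absorbance is 6.0, giving 0.0174 mg/mL, or 0.87 mg from 5 g.

I'd report about 11.6 mg per 100 g of fresh peel for the control and 17.4 mg per 100 g for the treated peel (116 and 174 mg/kg), as lycopene equivalents, with the spread of your triplicates. That is a 50% increase in carotenoid recovered under these extraction conditions.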